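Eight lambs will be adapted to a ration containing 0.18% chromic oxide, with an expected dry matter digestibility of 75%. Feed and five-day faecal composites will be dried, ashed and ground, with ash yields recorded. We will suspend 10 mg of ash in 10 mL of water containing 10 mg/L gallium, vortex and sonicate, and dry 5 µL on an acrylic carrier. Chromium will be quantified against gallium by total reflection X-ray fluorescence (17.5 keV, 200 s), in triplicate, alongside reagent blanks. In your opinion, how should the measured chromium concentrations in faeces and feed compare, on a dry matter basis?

Let's start with the mass balance. Taking 0.18% on a dry matter basis, a kilogram of feed contains 1.8 g of chromic oxide, or about 1.23 g of chromium. At 75% digestibility, that ends up in 250 g of faecal dry matter. To distort this fourfold enrichment, a step must affect feed and faeces differently.

We might first suspect the acrylic, which scatters more than quartz and can change how a droplet dries. But if ash makes up roughly 7% of feed and 15% of faeces, we deposit around 90 and 160 ng of chromium, far above the likely detection limit. Water does not attack acrylic, and the 50 ng of gallium corrects for deposit geometry. With only 5 µg of finely ground ash in either spot, absorption should be small and similar.

Next we consider what the water does. It leaves chromic oxide as dense particles, while the ash may raise the pH enough for gallium to hydrolyse or adsorb. Either would matter if the solids separated before sampling. However, micrometre particles settle at roughly centimetres per hour, so a freshly mixed aliquot carries both elements in proportion. Ashing may also convert some marker to chromate, but that stays in the sample, and fluorescence counts it equally.

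We should therefore measure about four times as much chromium in faeces as in feed, roughly 4.9 versus 1.2 g/kg dry matter. We need to pipette straight after mixing and multiply each ash concentration by its own ash yield, since the ratio in the ash itself will be smaller.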